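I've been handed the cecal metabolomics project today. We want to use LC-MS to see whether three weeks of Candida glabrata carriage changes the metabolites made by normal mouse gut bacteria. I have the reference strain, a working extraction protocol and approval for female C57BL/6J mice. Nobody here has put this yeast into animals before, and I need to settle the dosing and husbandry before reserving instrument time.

The usual antibiotic pretreatment would boost the yeast but distort the bacterial metabolism I want to measure. I'll first try several cages on chow and plain water, gavaging 10⁸ cells once. I'll plate undiluted stool homogenates throughout and cecum on day 21, where about 10³ CFU/g would be reasonable. That expectation rests on one facility, though. Mice elsewhere can clear the yeast within days, and nobody knows why. I'll book the instrument only if most mice plateau and stay positive, with saline controls negative. If viability and sensitivity check out, I'll take blank plates seriously as clearance.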